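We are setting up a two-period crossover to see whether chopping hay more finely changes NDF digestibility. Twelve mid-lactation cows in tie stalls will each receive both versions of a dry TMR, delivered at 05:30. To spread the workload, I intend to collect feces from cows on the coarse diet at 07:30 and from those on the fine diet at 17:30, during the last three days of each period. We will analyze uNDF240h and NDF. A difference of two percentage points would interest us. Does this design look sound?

As scheduled, the fine diet could win even if chopping does nothing. You would sample the coarse diet 2 hours after feeding, within the 0–4 hour window when fecal uNDF240h and calculated digestibility are usually lowest. You would sample the fine diet at 12 hours, when they are near their highest. Each estimate could be off by roughly one to three points, in opposite directions, which could exceed the effect you care about. Crossing the cows over does not help, because the collection hour follows the diet.

1. Give both diets the same schedule, counted from feed delivery. I suggest 17:30 and the following 05:30, at 12 and 24 hours, so that a high sample balances a low one. If labor allows just one round, use 13:30, at 8 hours.
2. Follow that schedule for the final three days of each period, and sample both rations on those days.
3. Dry the feces, then mix equal dry weights into one composite per cow per period.
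4. Determine uNDF240h and NDF on a dry matter basis. Using the values for the ration that cow received, work out digestibility (%) as 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)].
5. Compare the diets within cows, allowing for period.
6. Before the main collection, sample several cows on each diet at 2–3 hour intervals through the day and night. Compare each cow's full-day composite with her shortcut result, and revise the hours if the discrepancies share a sign.

Do not skip the last step. The recommended hours have only a narrow base of evidence, and a treatment that alters eating and rumination might also alter the daily curve. If the shortcut behaves differently on the two diets, use round-the-clock composites for every cow. That takes more barn work, but pooling keeps the number of laboratory analyses the same.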